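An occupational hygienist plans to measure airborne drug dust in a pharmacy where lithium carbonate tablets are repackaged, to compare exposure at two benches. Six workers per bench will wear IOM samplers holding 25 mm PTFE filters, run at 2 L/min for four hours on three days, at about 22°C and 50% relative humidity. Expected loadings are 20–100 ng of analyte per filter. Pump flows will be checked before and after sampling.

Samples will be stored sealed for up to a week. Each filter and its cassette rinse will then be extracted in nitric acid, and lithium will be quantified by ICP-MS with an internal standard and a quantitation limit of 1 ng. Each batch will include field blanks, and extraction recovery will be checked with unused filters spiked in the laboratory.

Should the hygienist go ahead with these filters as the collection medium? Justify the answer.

Lithium carbonate is a stable, nonvolatile salt, and that largely decides what the collection medium has to do. Some drugs evaporate or degrade as air passes over them for hours, so a filter alone underestimates exposure. Here there is no meaningful vapour at 22°C, and the salt will not take up enough water at 50% humidity to dissolve. Even if its chemical form changed during a week of sealed storage, ICP-MS would still count the lithium. PTFE membranes capture such dust efficiently.

Next, consider whether the recovery check represents real samples. A laboratory spike usually goes on as a solution and is extracted soon afterwards, whereas a field sample arrives as tablet fragments, sits in flowing air and is then stored. That would matter if the analyte could escape or remain locked inside the particles. However, lithium carbonate dissolves readily in nitric acid, and ordinary tablet excipients are unlikely to shield it in fine dust. The spike should therefore be a fair guide. Dust that settles on the cassette walls, perhaps more at a bench producing coarser particles, is recovered by the rinse.

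The quantities also work. Four hours at 2 L/min samples 480 litres, so the expected loadings correspond to roughly 40 to 210 ng per cubic metre. They are 20 to 100 times the quantitation limit and far too small to suggest overloading. PTFE resists nitric acid and should contribute very little lithium, while the field blanks will reveal contamination from the filters or handling. The internal standard corrects for instrument drift and modest matrix effects, and the flow checks support the calculated air volumes.

Finally, both benches use the same samplers, duration and analysis, so there is no evident reason for the filters to favour one over the other.

The hygienist should go ahead with the PTFE filters as planned. We can be confident in this because the analyte stays on the filter, dissolves in the extractant and is expected at easily measurable levels.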